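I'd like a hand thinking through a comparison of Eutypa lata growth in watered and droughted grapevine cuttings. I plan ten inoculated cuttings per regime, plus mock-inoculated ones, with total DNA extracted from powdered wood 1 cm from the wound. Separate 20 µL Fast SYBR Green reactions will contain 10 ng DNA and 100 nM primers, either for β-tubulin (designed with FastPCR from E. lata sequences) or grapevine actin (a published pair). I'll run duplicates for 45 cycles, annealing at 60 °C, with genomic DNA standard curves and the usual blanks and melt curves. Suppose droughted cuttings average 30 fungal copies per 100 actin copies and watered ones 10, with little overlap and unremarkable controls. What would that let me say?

Both genomes pass through the same powder and extract, so general losses largely cancel in the ratio. Host DNA could, however, disappear before extraction as wood dies. To explain a threefold rise alone, drought would have to remove about two thirds of it relative to watered wood. That is unlikely in living cuttings unless the sampled tissue is much more necrotic, which its appearance and DNA yield per dry mass should reveal.

At amplification, either primer pair could in principle copy the other genome. Roughly, 10 ng of mostly grapevine DNA contains 20,000 haploid genomes, so these ratios imply thousands of fungal copies, far above late-cycle artefacts. Host amplification on that scale would be obvious in the mock-inoculated samples. Conversely, fungal DNA makes up only a few percent of the mass, and any contribution to the actin signal would narrow the difference. Clean mocks and melt curves make cross-amplification an implausible explanation.

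The result would support about threefold more E. lata DNA relative to host DNA in droughted cuttings, reasonably read as greater colonization 1 cm from the wound at that sampling time. It would not by itself establish faster spread along the stem, fungal viability or the mechanism of drought's effect.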